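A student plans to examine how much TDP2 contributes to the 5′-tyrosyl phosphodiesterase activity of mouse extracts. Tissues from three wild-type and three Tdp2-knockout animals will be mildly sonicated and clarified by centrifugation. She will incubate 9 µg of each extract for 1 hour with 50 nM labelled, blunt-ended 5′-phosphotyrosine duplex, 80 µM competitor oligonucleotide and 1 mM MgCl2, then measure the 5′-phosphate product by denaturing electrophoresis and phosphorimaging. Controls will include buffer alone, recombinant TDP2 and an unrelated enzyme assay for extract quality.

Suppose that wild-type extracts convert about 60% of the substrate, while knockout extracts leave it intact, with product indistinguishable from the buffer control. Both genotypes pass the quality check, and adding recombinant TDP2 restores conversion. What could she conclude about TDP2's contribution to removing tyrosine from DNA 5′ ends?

The obvious reading is that TDP2 supplies essentially all the detectable 5′-tyrosyl phosphodiesterase activity in these extracts. Conversion falls from 60% to background without it, the quality check shows that the knockout extracts are functional, and rescue by recombinant enzyme argues against an inhibitor. The intact substrate also excludes degradation as the reason for missing product.

Topoisomerase II leaves four-base 5′ overhangs, so might a blunt substrate conceal a second enzyme? To rival TDP2, that enzyme would have to work well on overhangs yet do almost nothing to the same exposed bond at a blunt end. An ordinary preference would not suffice, because even a tenth of the wild-type rate would convert roughly 6–9% of the substrate in an hour, which phosphorimaging would readily detect. The obvious candidate, TDP1, acts mainly on 3′ linkages and only weakly on 5′ ones.

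The straightforward reading therefore holds. TDP2 is the major, and here the only detectable, enzyme that hydrolyses tyrosine from DNA 5′ ends in these tissue extracts.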